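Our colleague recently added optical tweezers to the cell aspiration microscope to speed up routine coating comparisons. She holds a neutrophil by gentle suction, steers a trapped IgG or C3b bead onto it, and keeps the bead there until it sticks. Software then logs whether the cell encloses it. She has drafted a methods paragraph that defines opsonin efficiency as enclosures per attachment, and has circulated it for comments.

The trap changes the delivery tool, but the cell is still held and the contact still imposed. With pipette delivery, C3b can appear equal to IgG despite driving less internalization of bound beads in suspension. The cause is uncertain, so tweezers cannot be presumed exempt. She should retain them for mechanics and define efficiency using free encounters.

This requires beads covalently carrying an Atto647 oligonucleotide, with equal, subsaturating opsonin densities and an unopsonized control. She should shake around ten per cell without serum for 10–25 minutes at 37°C, then ice the mixture. Half gets the BlackBerry Quencher complement at 1 µM to silence exposed beads, and half gets buffer. Fixation follows ten minutes later.

Flow cytometry then yields the fraction inside, (Q/U − r)/(1 − r). Q and U are quenched and unquenched mean signals over all neutrophils, less background, and r is that ratio for free beads. Coatings should be ranked donor by donor. To test the tweezers against this ranking, she must use identical bead size, temperature, antibody source and cell preparation.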